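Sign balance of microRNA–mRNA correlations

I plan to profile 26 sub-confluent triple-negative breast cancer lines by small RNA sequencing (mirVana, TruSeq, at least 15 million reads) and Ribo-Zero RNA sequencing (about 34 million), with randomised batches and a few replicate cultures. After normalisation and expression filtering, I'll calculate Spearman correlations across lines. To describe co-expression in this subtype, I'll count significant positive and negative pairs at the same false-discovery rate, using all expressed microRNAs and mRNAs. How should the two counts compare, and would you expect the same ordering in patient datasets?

Repression by microRNAs suggests an excess of negative correlations, but direct targets form a small fraction of all possible pairs. At the source, microRNAs and mRNAs are both transcribed under shared programmes, such as epithelial or mesenchymal identity. Intronic microRNAs often rise with their hosts, and neighbouring genes share copy-number changes. These links favour positive correlations, while opposing cell states generate both signs. Actual targeting usually lowers mRNA modestly, and any effect confined to translation goes unmeasured.

Processing, decay and export then loosen the link between transcription and mature microRNA abundance, and exported molecules leave with the medium. Total RNA extraction with mirVana retains both size classes. TruSeq ligation underrepresents some microRNAs, but largely consistently across lines, so their ranks mostly survive. Ribo-Zero removes ribosomal RNA while retaining unspliced transcripts, which may strengthen host-gene correlations slightly. Normalisation discards absolute abundance, and filtering discards rare species. Finally, with 26 lines, only strong correlations pass the threshold, favouring shared programmes over subtle repression. None of these steps should create a large negative excess.

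The remaining concern is that any skew could be peculiar to this cultured panel. To explain it entirely, growth conditions or handling would have to shift many RNAs of both classes together. Sub-confluent harvesting and randomised batches limit that possibility, and shared transcription and copy number also operate in tumours. Tumours add variable immune and stromal content, with each cell type contributing its own microRNAs and mRNAs together. This changes which pairs correlate, but gives little reason for the balance to reverse.

Both signs should therefore be common, with positive pairs likely to outnumber negative ones modestly. The same ordering is expected in patient datasets, although the ratio and individual pairs will differ. These counts describe co-expression, and a positive excess is fully compatible with microRNAs repressing their direct targets.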